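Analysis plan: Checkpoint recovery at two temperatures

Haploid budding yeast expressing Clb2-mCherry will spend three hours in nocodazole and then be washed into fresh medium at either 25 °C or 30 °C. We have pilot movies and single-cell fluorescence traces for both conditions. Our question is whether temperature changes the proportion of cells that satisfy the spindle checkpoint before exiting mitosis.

Reattachment after a long arrest can take an hour, so cells linger with just a few unattached kinetochores. Modelling suggests that this weakens the arrest enough for APC/C to fire prematurely. Clb2 falls either way, and slippage could explain more than half of complete degradations.

We will therefore add Mad2-GFP and image from G1, collecting eleven planes at 0.3 µm spacing. Onset will be the start of sustained decline in smoothed, background-subtracted Clb2, averaged over mother and bud. Arrested cells and those losing less than half within 90 minutes will be listed separately.

Each cell's Mad2 index will be its maximum after deconvolution, maximum projection and Laplacian-of-Gaussian filtering. The primary endpoint is the fraction whose index at onset lies below 1.1 times the highest G1 value. Cells above it count as slipping, however late they exit. We will also test nearby cutoffs.

Slippage estimates come from one protocol, so each temperature needs its own. Because Mad2 reports attachment indirectly, we will compare each estimate with 1 − (1 − p)^16, where p is a marked chromosome's missegregation frequency, assuming equal, independent errors.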